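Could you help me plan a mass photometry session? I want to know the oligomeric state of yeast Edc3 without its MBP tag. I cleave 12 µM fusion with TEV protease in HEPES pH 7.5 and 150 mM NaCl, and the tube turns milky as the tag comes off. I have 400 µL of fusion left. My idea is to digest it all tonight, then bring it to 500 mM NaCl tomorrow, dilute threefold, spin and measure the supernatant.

Add arginine within an hour of clouding, since day-old condensates need more to dissolve. Edc3 condensates resist salt and glycerol and form below 1 µM, so at 4 µM your spin could discard the protein.

Cleave a small portion and test 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at equal protein concentration. Compare spun and unspun samples on a gel, and choose the lowest dose giving nearly complete recovery. Cleave the rest in that dose, after confirming that TEV still works. Keep arginine present, and dilute just before measuring that day.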